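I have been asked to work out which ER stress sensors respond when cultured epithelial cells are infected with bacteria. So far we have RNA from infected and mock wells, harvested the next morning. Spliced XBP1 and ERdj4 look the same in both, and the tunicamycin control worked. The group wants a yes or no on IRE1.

A quick "no" could miss an active sensor. Splicing needs the ligase RTCB, which infection can deplete, while phosphorylated IRE1 still signals to JNK.

I'll collect lysates with phosphatase inhibitors at 1, 4, 8 and 24 hours, blot phospho-Ser724 and total IRE1, and divide the infected phospho/total ratio by that of time-matched mock. I'll also blot RTCB and phospho/total JNK, using IRE1 knockdown to verify the band and JNK's dependence. Reproducibly increased phosphorylation means active, with splicing reported separately.

Labs disagree about this mismatch, so I must check our cells. Until then, IRE1 is undetermined.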